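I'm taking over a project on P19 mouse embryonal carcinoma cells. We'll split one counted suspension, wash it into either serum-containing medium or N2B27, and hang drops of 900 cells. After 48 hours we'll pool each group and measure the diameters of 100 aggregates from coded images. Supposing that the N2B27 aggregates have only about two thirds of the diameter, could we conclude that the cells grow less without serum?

Observer bias would be the usual objection, but coding the images deals with that.

I'm less comfortable with using the size of a piece to stand for the size of the whole. That works only when both groups divide their material into the same number of pieces. If a treatment changes how cells gather, each piece can shrink while the total stays the same.

For us, the whole is a drop's contents, and pooling erases the record of how many pieces it held. Four equal spheres would each have 63% of the diameter of one made from the same cells. So the entire supposed difference could arise with no change in growth, and I'd be crediting serum with an effect on proliferation that we hadn't shown.

Mouse embryonic stem cells make this a real possibility. At 800–1,000 cells per drop, they give one aggregate in serum with LIF, but typically multiple unequal ones in N2B27. With the cause unknown, I can only suspect that P19 cells behave likewise.

I'll therefore photograph about ten intact drops per medium before pooling, and record the count and every diameter in each, however small. For growth itself, I'll dissociate the entire contents of a known number of drops and count cells. If we want diameter as the readout, I'll pilot both media in non-adherent, round-bottomed wells, where embryonic stem cells coalesce even in N2B27, and check for one P19 aggregate per well at 48 hours.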